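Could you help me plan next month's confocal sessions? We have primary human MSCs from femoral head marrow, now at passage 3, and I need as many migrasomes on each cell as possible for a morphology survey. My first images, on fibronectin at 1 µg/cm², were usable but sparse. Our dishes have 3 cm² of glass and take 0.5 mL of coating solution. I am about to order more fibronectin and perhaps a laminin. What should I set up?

The standard move is to pick a matrix protein that promotes migration, but that neglects the migrasomes MSCs make when they simply pull in their borders. For sheer numbers, poly-L-lysine is a better bet than fibronectin, laminins or collagen IV, probably because fibres stay more securely attached.

Order poly-L-lysine and coat at 5 µg/cm². Your working concentration is 5 × 3 ÷ 0.5, or 30 µg/mL. Prepare matching fibronectin dishes at the same dose.

Plate well-separated cells in low-glucose DMEM plus 10% fetal calf serum, and finish by passage 5. After 24 hours, fix in paraformaldehyde and add fluorescent wheat germ agglutinin, reserving a few samples for TSPAN4 confirmation. Survey the full circumference of each cell, keeping detached migrasomes out of its total.

There is little evidence yet on how general the benefit is. Before committing, count over 50 cells per surface on three independent occasions and see whether the medians consistently favour it. If your survey must reflect a physiological matrix, choose fibronectin or laminin-411.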